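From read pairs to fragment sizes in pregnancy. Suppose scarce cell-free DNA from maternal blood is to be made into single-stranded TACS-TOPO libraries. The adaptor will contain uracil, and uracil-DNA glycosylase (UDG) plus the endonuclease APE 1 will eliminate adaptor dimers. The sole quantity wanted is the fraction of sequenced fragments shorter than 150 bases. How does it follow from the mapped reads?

Each read pair marks a fragment's outermost positions, so length equals last position minus first position plus one. The desired fraction is the count below 150 divided by the total count.

Neither expression requires reading uracil. That requirement arises in authenticating ancient DNA, where TACS-TOPO with this adaptor and digestion erases the 3′ C-to-T damage signal. For sizing blood cell-free DNA, digestion remains appropriate. Add 1 µL of each enzyme per 50 µL PCR mix, incubate at 37°C for 15 minutes before the 72°C hold, and calculate the fraction as usual.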